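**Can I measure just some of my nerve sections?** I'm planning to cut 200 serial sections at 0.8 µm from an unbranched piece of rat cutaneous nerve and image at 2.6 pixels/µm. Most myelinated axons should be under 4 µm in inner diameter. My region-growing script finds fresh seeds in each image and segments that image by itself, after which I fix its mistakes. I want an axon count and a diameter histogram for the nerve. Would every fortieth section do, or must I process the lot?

Sampling is fine for this, and it will save you most of the work.

Skipping causes trouble when a program follows individual small axons through this kind of material by passing a seed from each image into the next. Wider gaps then raise failures per step enough to increase the total number of corrections. Your script finds its seeds afresh in each image, so nothing crosses a gap. A section takes the same effort to segment whether or not you processed its neighbor, and neither of your measurements requires matching axons between sections.

Here is how I would do it.

1. Pick a random starting section among the first forty and take every fortieth from there, giving five sections 32 µm apart. Decide beforehand that a torn or folded section will be replaced by the next intact one.

2. Image the whole nerve cross section at each level and run your script.

3. Check the overlays. Add missed axons, separate merged ones and remove pale spaces between sheaths that were labeled as axons. Look carefully at the smallest fibers, because losing them would bias both results.

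4. Measure inner areas, leaving out the myelin. At your scale, divide the pixel count by 6.76 to get µm², then calculate diameter as d = 2√(area/π).

5. Make a count and a histogram for each level. If one level disagrees noticeably with the others, examine its staining and segmentation, and measure a nearby section if needed.

6. Average across levels. These are largely the same fibers seen five times, so do not sum the counts or treat the sections as independent nerves.

Go ahead with every fortieth section, and spend your effort on correcting those five images well.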